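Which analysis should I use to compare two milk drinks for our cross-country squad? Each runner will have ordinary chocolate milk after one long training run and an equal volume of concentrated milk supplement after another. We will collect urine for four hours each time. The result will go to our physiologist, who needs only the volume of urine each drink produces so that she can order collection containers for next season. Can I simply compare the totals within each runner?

Yes, a paired comparison of the totals is right.

Urine data can mislead when they are used to infer how much water stayed in the body. After prolonged running, the carbohydrate in flavoured milk is incompletely absorbed, and some athletes get diarrhoea. The formula (intake − urine)/intake counts that stool water as retained, so a retention ranking needs stool records.

Your physiologist, though, needs the urine volume itself, and you are measuring that directly. Whether a drink gives less urine because its water stays in the tissues or leaves through the bowel, the container has the same amount to hold. Stool water does not enter your answer.

Go ahead like this:

1. Randomise the drink order, and keep the run, meals and other fluids alike on both days, so that differences reflect the drinks.
2. Use the servings and drinking schedule planned for next season, since those are the conditions you are ordering for.
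3. Have runners empty their bladders just before drinking, discard that urine and start the clock.
4. Collect every void, including a final one at four hours. Note any missed or spilled sample, because that total will be too low.
5. Add up each runner's volume for each drink, and subtract the supplement total from the chocolate milk total.
6. Report the mean difference with its 95% confidence interval, which is the mean ± t × SD/√n. Here SD is the standard deviation of the differences, n is the number of runners, and t has n − 1 degrees of freedom.
7. Give the range of totals for each drink too, because a container sized for the average will overflow for some people.

Expect somewhat less urine with the supplement. Label the result as four-hour urine output, make no stool adjustment, and order containers that comfortably hold the largest totals.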